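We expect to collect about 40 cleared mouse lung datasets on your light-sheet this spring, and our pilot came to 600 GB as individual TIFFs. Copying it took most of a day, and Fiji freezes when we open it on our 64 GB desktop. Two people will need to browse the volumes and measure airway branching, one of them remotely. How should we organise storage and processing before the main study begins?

Keep the data on one server and have both people work by remote desktop on an attached workstation, ideally with 256 GB RAM, a 4 TB NVMe drive and 10 gigabit networking. At 600 GB each, you'll have 24 TB raw, so budget about 60 TB plus a separate backup.

Convert each acquisition to a chunked, multiresolution format. I'd use sharded OME-Zarr with BigDataViewer or napari, which load only what you view, or IMS if you have Imaris. For now, Fiji's virtual stack option should open the pilot.

Measure branching on downsampled copies, since fourfold reduction along each axis leaves about 9 GB. Take the pilot through the whole analysis before spring. If your smallest airways survive downsampling, we can acquire more coarsely and save both storage and microscope time.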